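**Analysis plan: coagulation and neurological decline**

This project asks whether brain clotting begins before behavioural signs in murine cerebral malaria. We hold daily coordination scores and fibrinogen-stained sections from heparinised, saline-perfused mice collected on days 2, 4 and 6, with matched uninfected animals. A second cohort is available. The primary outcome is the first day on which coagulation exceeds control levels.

**Primary readout.** Onset will be estimated by live imaging of the second cohort, without heparin. Early coagula move and disperse, so the existing sections probably retain mainly later, anchored material. Relying on them could wrongly place clotting after behavioural decline, even with matched controls.

**Measurements.** Mice with fluorescent fibrinogen and Evans blue plasma labelling will undergo thinned-skull two-photon imaging at four to six sites, including 15–45-minute recordings. We will tally bright moving aggregates, stationary occlusions and dark segments without flow separately. Each brain will then be perfused and stained.

**Comparisons.** Each mouse will contribute one value per outcome, compared with uninfected mice prepared the same way. We will report two dates, one for first detectable coagula and one for first perfusion-resistant deposits. Only the former will define onset relative to behavioural signs. A positive result on day 2 will trigger earlier sampling.

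**Interpretation.** Coagula present in life but absent from sections will indicate a stage missed by histology. Washout remains unproven, since turnover or low power could also explain a gap. Live findings will apply only to superficial cortex.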